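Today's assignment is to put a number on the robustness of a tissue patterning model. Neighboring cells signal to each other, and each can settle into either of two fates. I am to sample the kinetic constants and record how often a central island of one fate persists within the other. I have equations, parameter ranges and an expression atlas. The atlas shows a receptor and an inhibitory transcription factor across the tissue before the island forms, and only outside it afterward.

The usual setup seeds the island and zeroes everything else, but that removes an inhibitor the tissue already has. While it builds up, signal from the island could flip surrounding cells for good. I would be blaming the network for damage done by my starting values. A little noise on the zeros would leave the same gap.

What I need is a background that matches each draw's own kinetics. I will isolate the receptor and inhibitor equations in one cell, switch off the island's inputs, and solve for production equal to loss for every species involved. I will use a root finder in case the subsystem oscillates, with several guesses to check uniqueness. Those values go into every cell outside the island. The island gets its usual seed, and anything absent or awaiting induction stays at zero.

This is an approximate and more favorable start, and I cannot predict the gain for these equations, though it could be severalfold. I will put every draw through both setups and hand back both success fractions.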